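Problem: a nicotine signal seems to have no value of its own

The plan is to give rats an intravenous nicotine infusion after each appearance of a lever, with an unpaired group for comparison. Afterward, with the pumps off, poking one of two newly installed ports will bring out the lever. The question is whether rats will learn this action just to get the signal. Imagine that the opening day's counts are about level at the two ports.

Action: extend testing to roughly four consecutive days. With ethanol cues, male Long-Evans rats can show no initial port preference, even if briefly familiarized with the ports. Only those that engaged the lever during conditioning (sign-trackers) show one later, and only in certain sessions. Findings vary among labs, and food cues commonly work at once, so neither timing can be assumed for nicotine.

Find your own by graphing each day's active-minus-inactive score for both groups, with confidence intervals and a separate panel for sign-trackers. Base the verdict on the full series, using preselected comparisons corrected for multiple tests.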